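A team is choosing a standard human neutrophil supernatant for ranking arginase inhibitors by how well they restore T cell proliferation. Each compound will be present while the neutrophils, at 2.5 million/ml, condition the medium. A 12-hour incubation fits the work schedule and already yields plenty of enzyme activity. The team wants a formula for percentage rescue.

Arginine lost equals the actual consumption rate accumulated over time, so high assay activity alone cannot establish depletion. Meanwhile, a small stimulatory factor arrives within minutes.

Write proliferation relative to activated control as P = S × F, where S is stimulation and F is the fraction that arginine shortage permits. At 12 hours, S exceeds one and F is near one, leaving nothing to rescue. Suppression takes about 48 to 72 hours.

Therefore, condition for 72 hours and verify P < 1 without compound. Then calculate rescue as 100 × (P with compound − P without)/(S − P without), measuring S with arginase fully blocked throughout.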